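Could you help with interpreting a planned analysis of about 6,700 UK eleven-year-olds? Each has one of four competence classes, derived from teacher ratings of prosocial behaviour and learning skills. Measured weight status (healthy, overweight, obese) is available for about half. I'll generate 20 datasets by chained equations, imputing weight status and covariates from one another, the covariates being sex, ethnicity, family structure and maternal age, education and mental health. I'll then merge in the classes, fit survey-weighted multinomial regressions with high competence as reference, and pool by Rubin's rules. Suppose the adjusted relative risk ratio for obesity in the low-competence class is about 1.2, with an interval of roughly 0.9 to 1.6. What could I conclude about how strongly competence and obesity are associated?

Let's follow what the imputation model knows. It sees weight status and the covariates, but competence class arrives only afterwards. So, for half the children, we generate weight status with no relation to competence beyond what the covariates carry. Imputation is reasonable in itself, but this version builds an adjusted association of zero into half the data.

How much does that matter? We are mixing a measured half containing the real association with an imputed half containing none, so the log ratio is roughly halved. Undoing that turns 1.2 into roughly 1.4 to 1.5, assuming similar missingness across classes. Rubin's rules cannot help, because all 20 datasets share the same bias, and the interval is shifted towards one too.

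We therefore cannot conclude that the association is weak or absent, or treat 1.6 as its upper limit. It is probably stronger than estimated, although our rough correction doesn't establish that it differs from one. We should merge the classes first and impute again, including class, the survey weights and design variables, and any earlier BMI measurements, with about 50 datasets. Then we compare against a weighted, adjusted analysis of the measured children alone, which should give a similar answer.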